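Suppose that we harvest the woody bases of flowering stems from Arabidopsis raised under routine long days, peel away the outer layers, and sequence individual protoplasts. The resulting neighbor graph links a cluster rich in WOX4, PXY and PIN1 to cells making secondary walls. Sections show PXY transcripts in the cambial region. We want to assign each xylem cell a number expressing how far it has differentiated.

Differentiation changes expression gradually, so graph distance approximates progress once an origin is known. Markers locate that origin provided no endpoint shares their peak. Debarked poplar can violate this condition: initials are mostly lost, and rays mimic them even in situ, making microdissected ray, vessel and fiber transcriptomes necessary.

Routinely grown Arabidopsis is rayless, which removes that alternative. We therefore choose a root cell r in the marker-rich cluster and define t(i) = d(r, i), the shortest-path distance to cell i. Reports from different labs are mixed, so confirm that wall expression increases with t.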